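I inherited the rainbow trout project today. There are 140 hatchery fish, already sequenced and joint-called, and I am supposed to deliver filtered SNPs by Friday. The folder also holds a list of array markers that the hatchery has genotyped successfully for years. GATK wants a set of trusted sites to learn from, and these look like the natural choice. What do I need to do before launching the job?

Success on the array doesn't tell me how well our reads measure those sites, especially in duplicated regions. If I declare them all true, recalibration will learn from the badly called ones, and a 99.9% tranche will drop its cutoff to keep them, letting similar artifacts through. So I'll pull the markers from our raw VCF and discard those with QD < 2, FS > 60, MQ < 40 or SOR > 3, checking the distributions first. Only the survivors become training and truth. Then I'll recalibrate the full raw callset.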